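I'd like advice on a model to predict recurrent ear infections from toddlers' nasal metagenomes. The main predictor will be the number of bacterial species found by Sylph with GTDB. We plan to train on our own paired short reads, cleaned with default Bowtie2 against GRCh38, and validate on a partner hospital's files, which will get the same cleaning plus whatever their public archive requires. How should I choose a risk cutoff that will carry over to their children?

Settle the host filter before you fit anything, because it is part of your predictor's definition. When nasal reads cleaned like yours get a further Bowtie2 pass in very-sensitive-local mode with mates unpaired, Sylph finds only about a third as many species per sample. A cutoff learned on your files could then put many of the partner's children in the low-richness group for purely technical reasons. Similar abundance profiles would not protect you, since that pass hardly alters overall composition. Its negligible loss of simulated viral reads is no protection either.

1. Get the partner's complete filtering history, including software, settings, mate handling and references. Ask about SRA Human Scrubber too, since it also changes richness.
2. Refilter 5 to 10 of your samples using Bowtie2 `--very-sensitive-local` against T2T-CHM13. Supply the mates unpaired, and delete both when either aligns. Run the same Sylph analysis on each version to see how far your predictor moves.
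3. If it falls, start by aligning the deleted reads to T2T-CHM13 and to several lost species' genomes. It remains open whether such species are true residents or artefacts of residual human sequence. Prefer default-cleaned counts only if the reads favour the bacteria over human and are scattered along their genomes.
4. Apply the chosen processing to both cohorts. If that means default cleaning, ask the partner to profile their earlier files locally. Don't simply multiply their counts by three, because a rough overall drop is not a correction for each child.
5. Fit the model and select the cutoff in your cohort alone, then freeze both before validation.
6. Use the strict T2T-CHM13 filter from step 2 for your own public deposit, whichever version feeds the model.

Publish the cutoff together with its filter settings and reference, and apply it only to samples processed that way.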